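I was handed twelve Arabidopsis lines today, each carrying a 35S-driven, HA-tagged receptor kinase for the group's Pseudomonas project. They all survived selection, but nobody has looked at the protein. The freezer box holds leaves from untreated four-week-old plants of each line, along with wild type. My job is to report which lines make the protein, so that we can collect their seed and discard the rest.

What does this blot have to support? A healthy-leaf measurement becomes a problem when it stands in for expression during infection. Within about a day of Pseudomonas infiltration, 35S output may drop, stay level or climb, and induction of the native gene can wipe out a transcript advantage. Labs see different outcomes for unknown reasons, so anyone interpreting an infection phenotype has to check their own construct in infected leaves, against infected wild type, at the scoring times.

But I am only choosing which plants to keep for seed. No infection phenotype rests on my answer, so the frozen leaves are the right material.

I will extract total protein, load equal amounts and probe with anti-HA. Wild type will reveal any cross-reacting bands, and a total-protein stain will show whether loading and transfer were even. I will keep lines with a clear band of the expected size, making sure to save at least two independent ones if I can. Then I will record them as expressing in untreated leaves and bag the plants.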